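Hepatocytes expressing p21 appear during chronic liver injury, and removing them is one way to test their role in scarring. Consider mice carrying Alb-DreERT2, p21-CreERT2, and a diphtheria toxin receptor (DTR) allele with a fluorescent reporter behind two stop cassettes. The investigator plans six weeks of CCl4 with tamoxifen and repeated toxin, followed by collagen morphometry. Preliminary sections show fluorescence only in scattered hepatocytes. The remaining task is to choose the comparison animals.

A hurried comparison with mice lacking Alb-DreERT2 could make useful ablation look weak, or neutral ablation look harmful. The albumin driver removes its stop throughout the hepatocyte lineage. Slight read-through of the other stop could then allow weeks of toxin to cause fibrosis without any Cre. Controls lacking the albumin driver are spared. Clean fluorescence images do not settle the matter, because cells can be sensitized by very little DTR.

Build the experiment as follows.

1. Identify the cells that each driver alone leaves behind a single stop. Off-target killing is approximately population size × fraction recombined × probability of lethal leak. Unless leak has been measured, suspect the largest population.

2. Give priority to littermates carrying Alb-DreERT2 and DTR without p21-CreERT2. This is the most consequential choice, since they share the suspected background damage. Where possible, add p21-CreERT2 plus DTR mice and mice with both drivers but no DTR. Otherwise, state that the p21 allele and Cre activity are unmatched.

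3. Treat all groups with the same tamoxifen, toxin and CCl4 schedules. Leaving out either tamoxifen or toxin conceals the artifact.

4. Measure collagen in each zone as well as overall. CCl4 chiefly damages zone 3. Fibrosis in zones 1 and 2 found only in carriers of both Alb-DreERT2 and DTR points toward off-target injury.

5. Before the main experiment, run the full schedule without CCl4 in Alb-DreERT2 plus DTR mice, with and without toxin. Assess ALT, cell death and collagen.

6. Adopt the shortest course that clears the target with little background damage. Background may be very mild at four weeks, but a six-week course needs its own validation. Change systems if it approaches the expected effect.

The evidence behind this advice is limited and qualitative, and read-through remains a hypothesis, which is why the pilot matters. Brief dosing, similarly sized driver populations, or a demonstrably tight construct may change which control comes first.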